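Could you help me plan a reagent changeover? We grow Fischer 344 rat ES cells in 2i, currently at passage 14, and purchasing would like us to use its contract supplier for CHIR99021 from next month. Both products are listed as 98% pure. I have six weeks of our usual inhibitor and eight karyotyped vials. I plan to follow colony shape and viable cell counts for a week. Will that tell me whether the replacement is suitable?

Keep your cells in the usual inhibitor, and switch only after comparing karyotypes in the two products. A different source can make half or more of rat ES cells aneuploid within three passages with no obvious change in growth or death, so both your checks could pass a harmful product. Matching purity figures do not protect you.

Set aside some old inhibitor and unexposed vials now, and decide what euploidy you need and what drop you could tolerate. Thaw one vial and divide it between the products, using 3 µM CHIR99021 and 0.5 µM PD0325901 in each. After at least three passages at 48-hour intervals, have a colleague score about 55 metaphases per culture on coded slides. That usually catches a 25-point loss of euploidy. Calculate a 95% confidence interval on the difference, and record suppliers and lots.

Refuse the replacement if euploidy clearly falls. If both cultures are poor, check the stock, common reagents and spreads. If the answer is ambiguous, thaw again and score more metaphases. Say yes to purchasing only when the new culture meets your threshold and the interval rules out an intolerable drop.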